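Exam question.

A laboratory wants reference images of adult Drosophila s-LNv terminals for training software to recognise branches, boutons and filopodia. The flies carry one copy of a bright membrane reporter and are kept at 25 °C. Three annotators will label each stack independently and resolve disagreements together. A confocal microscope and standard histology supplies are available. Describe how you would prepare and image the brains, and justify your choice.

Model answer. Subjective labelling is the usual concern with training data, but three independent annotators already address it.

The open issue is that the images must contain every class of structure, including the frailest, after whatever preparation is chosen. A treatment can preserve large features convincingly and still eliminate a class of small ones, probably because very thin membranes are difficult to stabilise. Nothing in the finished picture announces the omission.

With fixed brains, the annotators could agree perfectly on terminals that had lost their filopodia. The software would be starved of examples, and might pass its tests on similar images while undercounting protrusions in living tissue.

The numerous filopodia on s-LNv boutons are lost on fixation even when the arbor looks intact, so I would image native fluorescence in freshly dissected brains. I would dissect them singly in physiological saline, using no fixative, detergent or mounting medium. Each would lie on poly-lysine-coated glass with its posterior surface facing a high-aperture water-immersion objective, and spacers would support any coverslip. I would use low power and fast stacks, initially allowing about 15 minutes from dissection, and refine that limit in a pilot by watching for beading, swelling or drifting counts. Throughout, I would hold circadian time, reporter and temperature constant, since the last two may themselves influence remodelling.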